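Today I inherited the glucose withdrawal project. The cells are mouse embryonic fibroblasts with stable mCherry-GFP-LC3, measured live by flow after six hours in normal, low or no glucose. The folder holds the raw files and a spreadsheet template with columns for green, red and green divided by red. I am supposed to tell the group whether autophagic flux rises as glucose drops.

That last column treats red as a constant, and nobody has checked that it is. Lysosomes break down mCherry after quenching GFP, and within six hours the two losses can be almost equal. I could get a flat quotient from cells with plenty of flux.

I will therefore keep two readouts. Glucose withdrawal might also dim fluorescent proteins for unrelated reasons, so I need fibroblasts expressing mCherry-GFP without LC3, run alongside in all three media.

For each channel, my F will be the test median over that line's normal-glucose median on the same plate. My R will be F(LC3 line) / F(control line). I will report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. If both exceed normal-glucose variation across three independent runs, that supports complete flux. Green loss alone would suggest that degradation is lagging.

Experience elsewhere is mixed, so I should first follow both colours through starvation in these fibroblasts, and see whether bafilomycin A1 largely prevents any decline.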